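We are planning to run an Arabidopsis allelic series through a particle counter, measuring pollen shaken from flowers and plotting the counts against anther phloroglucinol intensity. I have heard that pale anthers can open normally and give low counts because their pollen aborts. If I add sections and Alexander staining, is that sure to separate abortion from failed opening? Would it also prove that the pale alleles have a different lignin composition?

You can rely on those checks to separate the two causes, because they show opening and contents directly. Your counter sees only what escapes, so either defect lowers its reading.

Run each allele beside wild type with three or more biological replicates. Stain sections from stages 11, 12 and 13 with toluidine blue, since pollen loss may appear only after 11. Call an anther indehiscent only at 13, because a just-opened flower may hold stage 12 anthers with a normally unsplit stomium. In Alexander-stained whole anthers, green, collapsed grains mark abortion, which can accompany either open or closed anthers. Purple grains behind a closed stomium mark failed opening. The effect you describe is known from cand1-3 in Col-0, so your alleles could go either way.

The checks will not prove anything about composition. A compositional change is the likely explanation when staining fades but autofluorescence persists, although the eye can miss a moderate lignin loss. Settling that takes chemical analysis.

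Add both checks, classify the alleles by them, and describe the pallor as altered lignin content or composition.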